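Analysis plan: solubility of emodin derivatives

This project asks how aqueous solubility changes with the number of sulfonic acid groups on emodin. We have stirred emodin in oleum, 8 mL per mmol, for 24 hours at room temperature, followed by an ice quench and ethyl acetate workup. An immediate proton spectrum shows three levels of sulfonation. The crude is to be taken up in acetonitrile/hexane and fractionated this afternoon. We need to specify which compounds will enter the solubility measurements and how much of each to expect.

An allocation based on the first spectrum would promise three compounds when only one is likely to remain. Away from oleum, sulfonation reverses. About three hours in acetonitrile/hexane at room temperature takes di- and trisulfonated emodin to a single monosulfonic acid. Budgeting for one surviving disulfonated isomer would also be wrong, since activation and crowding suggest which group leaves first but cannot identify the endpoint.

1. We will label the initial spectrum with its time since quenching and treat it as a starting composition only.
2. We will stir the complete crude in acetonitrile/hexane at room temperature. It will be neither neutralized nor rigorously dried, because residual acid and moisture probably promote hydrolysis.
3. At one and three hours, we will record spectra of the upper layer, lower layer and any solid, each with a known amount of internal standard.
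4. We will divide each resolved integral by its proton count, then divide by the sum of these quotients to obtain mole fractions. Absolute amounts will be totaled across phases to distinguish conversion from partitioning. Parent emodin will be tracked as a sign of excessive loss.
5. When polysulfonated signals are absent, we will purify on silica with 10:1 ethyl acetate/ethanol, budgeting for about three quarters of the theoretical amount.
6. Identity will require three aromatic protons, [M−H]⁻ at m/z 349.00 and a position established by two-dimensional NMR.
7. The primary solubility comparison will be emodin against this monosulfonic acid.

More heavily sulfonated compounds will need a separate batch whose acidic crude is not allowed to stand. We will report their solubilities only if spectra before and after the measurement confirm that they stayed intact.

The evidence for this behavior is limited to emodin, and the contributions of solvent, water and acid have not been separated. Our own time course will therefore set the moment of purification.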